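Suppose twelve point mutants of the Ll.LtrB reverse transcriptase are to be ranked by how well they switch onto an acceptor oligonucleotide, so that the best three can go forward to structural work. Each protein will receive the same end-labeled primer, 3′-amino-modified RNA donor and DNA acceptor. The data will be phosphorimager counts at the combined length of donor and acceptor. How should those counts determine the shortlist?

Most people would sort by counts. But a gel separates by length, and this enzyme can reach about that length by jumping to the acceptor or, despite the amino group, to another donor. Therefore:

Counts = acceptor products (A) + donor-derived products (D).

D's share is undetermined, so the counts establish only that A ≤ counts. Omitting the acceptor forces A to zero, exposing any D.

Run each mutant with and without acceptor on one gel. Where the acceptor-free signal is negligible, rank by counts. Otherwise, sequence the complete reaction's band before shortlisting, or list its counts as a ceiling.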